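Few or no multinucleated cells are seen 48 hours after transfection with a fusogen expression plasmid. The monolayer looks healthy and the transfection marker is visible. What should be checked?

Check first whether your cells carry the fusogen's receptor, especially if this combination has never worked for you. A healthy monolayer with a visible marker suggests that DNA went in but something needed for fusion is missing. The quickest test is to transfect your plasmid and a known fusogen side by side, in both your cells and a line known to respond. Syncytin-1 in 293T cells is a convenient positive control. If your plasmid works only in the other line, switch cells or supply the receptor. If only the control works in both, suspect your construct or its activation requirements.

Next, look at how many cells are transfected and whether they touch. Aim for at least 30 to 50% marker-positive cells and a nearly confluent layer by the next day. If you fall short, adjust the seeding density and try reagent to DNA ratios of 2:1 to 4:1.

The marker does not prove that the fusogen is made or reaches the surface, even if it is on the same plasmid. A downstream IRES-GFP cassette can make a weak fusogen look inactive despite green cells, possibly by lowering its expression. How widely this applies is uncertain, so if you use one, retest the untagged coding sequence expressed alone, with GFP in a parallel well, before adding a tag or calling it negative. Sequence the whole plasmid, then check expression and cleavage by western blot and surface delivery by staining unpermeabilised cells. If the protein is tagged, compare it with an untagged version.

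Some fusogens also need a trigger. VSV-G needs a minute or two at about pH 5.5, followed by a few hours in normal medium. Others need a protease or partner protein, and murine leukaemia virus type envelopes fuse poorly while their R peptide remains. Check the published assay conditions for yours.

Finally, small syncytia are easy to miss in a dense monolayer. Stain with Hoechst, compare with empty vector and look again at 72 hours. If the result is still unclear, mix the transfected cells with differently labelled target cells, or use a split GFP or split luciferase assay, which detects fusion too limited to see by shape.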